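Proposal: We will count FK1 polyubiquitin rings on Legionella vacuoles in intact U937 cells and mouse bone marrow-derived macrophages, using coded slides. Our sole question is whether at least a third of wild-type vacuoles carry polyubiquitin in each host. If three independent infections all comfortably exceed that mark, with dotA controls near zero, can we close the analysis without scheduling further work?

Review: Observer bias is the usual objection to ring counts, and coding the slides deals with it.

I also considered that these calls rely on an object standing out from material that takes up the same stain. Where that material is bright, positives get overlooked. Cytosolic polyubiquitin could thus depress the U937 count and create a false gap between hosts, although labs' findings on this are mixed.

However, you are asking only whether each host exceeds a minimum. Hidden rings would put the true fraction above your count, so they cannot overturn a pass. Passing is also realistic, as intact cells of these types usually score about 55–80%.

Check wild type against dotA in each host as proposed. If the results meet your criterion, close the analysis and report that both exceed one third. There is no need to schedule vacuole isolation.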